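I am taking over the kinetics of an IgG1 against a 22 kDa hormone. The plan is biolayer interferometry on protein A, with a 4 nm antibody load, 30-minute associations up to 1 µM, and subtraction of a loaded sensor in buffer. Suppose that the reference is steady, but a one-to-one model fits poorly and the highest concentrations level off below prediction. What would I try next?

Before reaching for a richer model, I should ask whether my stack of layers stays together. A join that is adequate for building something may part during use, and then the analysis describes a structure that is no longer there. Skin patches can fail like this: silicone adhesive, cured separately and laminated onto the drug layer, can be left behind when the patch is pulled off.

My vulnerable join lies between antibody and protein A. Losing just a tenth of the load would remove 0.4 nm, a large share of what this small hormone can add. That would flatten the curves early, and I might invent a second binding mode to explain it.

The patch only tells me where to look. What is known about antibodies is that some come off protein A faster when occupied by antigen, so a steady reference without antigen proves too little. My plateau could be uptake and shedding cancelling out.

I would load sensors equally, dip them in 1 µM hormone, unrelated protein and buffer, and keep recording for up to two hours. I would also try hormone on an unrelated antibody. Induced release should appear in the raw data as a fall, steeper than the reference, confined to the matching pair. If so, I would attach the antibody covalently to amine-reactive sensors, repeat the series and try the simple model again.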